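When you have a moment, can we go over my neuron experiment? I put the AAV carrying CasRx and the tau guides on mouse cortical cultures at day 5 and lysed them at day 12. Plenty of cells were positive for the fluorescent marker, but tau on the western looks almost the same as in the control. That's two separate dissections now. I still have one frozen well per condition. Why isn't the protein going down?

Most likely you harvested too early. AAV takes several days to express well, and tau is long-lived in neurons, so protein lags behind mRNA.

Use the frozen wells for Mapt RT-qPCR. If the mRNA is well down, transduce at day 3 to 5 and harvest 14 and 21 days later, collecting both RNA and protein.

If it hasn't dropped, suspect weak guides or too little CasRx. Confirm that the guides are antisense to mouse Mapt exons shared by all isoforms, and screen three or four in Neuro-2a cells. Stain your next culture for CasRx's tag and MAP2, since the marker may overstate neuronal expression, and raise the dose if fewer than about 80% of neurons are positive. A validated Mapt shRNA or antisense oligo is a good fallback.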